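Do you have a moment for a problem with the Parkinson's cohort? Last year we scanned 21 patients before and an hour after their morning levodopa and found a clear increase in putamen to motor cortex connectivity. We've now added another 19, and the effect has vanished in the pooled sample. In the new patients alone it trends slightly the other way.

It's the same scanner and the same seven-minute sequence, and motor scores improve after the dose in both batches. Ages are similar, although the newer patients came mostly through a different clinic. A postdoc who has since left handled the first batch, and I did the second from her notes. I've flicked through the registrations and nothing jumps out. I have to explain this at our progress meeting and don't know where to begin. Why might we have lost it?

My best bet is that the two batches were processed differently, since notes rarely capture everything. Start by running three of her patients from raw data through your pipeline and comparing the connectivity values with hers. I'd consider these causes in order:

1. The analysis changed. Check for swapped before and after labels against scan timestamps, then compare contrast signs, putamen masks, filtering, global signal regression and any denoising by independent component analysis (ICA). Reprocess all 40 with one script.
2. Motion differs. Levodopa reduces tremor but can cause dyskinesia, creating or hiding an effect despite good registrations. Compare the change in framewise displacement between batches, then repeat with stricter censoring. If the dose changes movement, also run both batches with and without ICA denoising, since artefacts that survive motion regression can look like increased connectivity.
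3. The patients differ. Compare disease duration, dose, overnight withdrawal, long-acting agonists and most affected side. If these differ, check whether they predict the connectivity change within each batch.
4. The first result was an overestimate. This is common with 21 patients and seven-minute scans, especially if several analyses were tried, and becomes the leading explanation if the other checks are clean.

For the meeting, plot each patient's change by batch, with means and confidence intervals, and test the batch difference directly. Say that the drug worked clinically in both groups, the imaging effect hasn't replicated, and you're checking why. If uniform processing changes nothing, report the pooled estimate with both batches shown.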